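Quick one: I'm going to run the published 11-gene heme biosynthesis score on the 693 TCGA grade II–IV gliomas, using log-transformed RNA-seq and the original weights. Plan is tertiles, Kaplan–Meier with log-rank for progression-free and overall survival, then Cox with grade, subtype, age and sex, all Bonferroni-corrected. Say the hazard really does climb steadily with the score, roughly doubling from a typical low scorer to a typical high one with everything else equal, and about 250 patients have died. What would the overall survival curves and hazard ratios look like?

You'll have 231 patients per tertile, and 250 deaths is a good amount of information for a twofold effect. I did wonder whether the cut points could manufacture the association, but that happens when people try many thresholds and keep the best. Your tertiles and weights are fixed in advance, and with a steadily rising hazard, any reasonable boundaries give the same ordering. Grouping just costs a little power.

If your typical low and high scorers sit near the middle of the outer tertiles, the top-to-bottom hazard ratio is about 2, with the middle group about halfway on the log scale, at 1.4. With roughly 60 deaths in the bottom group and 110 in the top, the standard error of the log hazard ratio is about 0.16. That gives a rough 95% interval of 1.5 to 2.7, somewhat wider after adjustment for correlated covariates. The outer comparison should survive a modest Bonferroni correction, although neighboring tertiles may not differ significantly.

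The Kaplan–Meier curves are unadjusted, so if high scores are concentrated in higher grades or aggressive subtypes, they'll separate more than the score's own effect implies. From that effect alone, when 70% of the low group are alive, you'd expect roughly 60% of the middle group and 50% of the high group to be.

So expect three ordered curves, with low scorers surviving longest and high scorers dying soonest, a clearly significant overall log-rank test, and adjusted hazard ratios of roughly 1.4 for the middle tertile and 2 for the top, relative to the bottom.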